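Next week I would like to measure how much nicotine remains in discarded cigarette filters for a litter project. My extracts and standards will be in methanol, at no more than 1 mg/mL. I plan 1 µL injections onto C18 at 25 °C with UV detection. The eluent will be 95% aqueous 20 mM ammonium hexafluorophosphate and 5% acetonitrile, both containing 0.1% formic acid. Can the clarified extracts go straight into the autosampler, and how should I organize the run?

They can go straight in. The detail I looked for was your salt concentration. At 5 mM hexafluorophosphate, as little as 1 µL of 1 mg/mL nicotine in methanol comes out distorted, with a shape that shifts between runs. You have 20 mM, at which the same injection gives a well-shaped peak. You therefore have no need to transfer the extracts into mobile phase or halve the volume.

Equilibrate the column and allow for a retention factor near 6, which places nicotine at about seven times the dead time. Begin with a blank and your usual replicate injections of the top standard, overlaying them to see that shapes and areas agree. Follow with the calibration series, an extract of an unused filter and your samples, placing check standards through the sequence as you normally would.

Convert areas to concentrations, then multiply by extract volume to obtain nicotine per filter. Keep the work on the UV instrument, because this salt does not suit mass spectrometry. Go ahead with 1 µL in methanol and the eluent you have chosen.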